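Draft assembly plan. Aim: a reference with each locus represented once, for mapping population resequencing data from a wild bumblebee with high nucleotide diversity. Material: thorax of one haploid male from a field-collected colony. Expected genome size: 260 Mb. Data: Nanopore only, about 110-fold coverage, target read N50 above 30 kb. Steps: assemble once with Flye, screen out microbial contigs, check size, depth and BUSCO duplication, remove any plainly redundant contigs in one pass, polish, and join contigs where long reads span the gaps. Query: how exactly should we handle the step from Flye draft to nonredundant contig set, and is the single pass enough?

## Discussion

Where would redundant contigs come from? Usually they are two alleles assembled separately. But this is one haploid male, so the species' high diversity never enters his reads. Could he be a diploid male? Those occur in bumblebees, but he is described as haploid, and the planned size and duplication checks should expose a serious mistake. Extra genome copies in thoracic muscle are copies of the same haplotype.

What else is in the thorax? Flight muscle supplies plenty of mitochondrial DNA, which may give a very deep or repeated contig. That is easy to recognise and reduce to one copy. Microbial sequence is already screened out.

Could read errors create false duplicates? At 110-fold coverage with long reads, I expect only a few, mostly short fragments around repeats. What might be lost by purging harder? Real paralogues and repeat copies could go. Their resequencing reads would then map to the surviving copy and produce false variants. So extra rounds offer little and could do harm.

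How would I do the step? I would map the reads back to the screened draft with minimap2 and find the main depth peak. I expect one, near the nuclear coverage. I would check for a total near 260 Mb and BUSCO duplication around one percent or less. Then I would align the contigs against each other. I would drop a contig only if nearly all of it matches a longer one at very high identity, and the two share a single copy's worth of reads. If both have full depth, I would keep both. Polishing and joining can then follow as planned.

I am confident that one conservative pass is enough, and it may remove almost nothing. Go ahead with the plan as drafted.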